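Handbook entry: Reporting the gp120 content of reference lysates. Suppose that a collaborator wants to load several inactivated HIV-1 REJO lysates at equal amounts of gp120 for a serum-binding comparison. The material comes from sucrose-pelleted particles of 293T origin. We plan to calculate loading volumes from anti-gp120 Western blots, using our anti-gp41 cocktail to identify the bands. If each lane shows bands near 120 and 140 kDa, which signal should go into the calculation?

Most people would probe with the cocktail, see neither band stain, and add both together as gp120. That falls short for REJO made in 293T cells. The cocktail of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556 stains free gp41 strongly and leaves the doublet blank, yet 2F5, an antibody to the gp41 membrane-proximal external region, weakly stains the upper band. The sum therefore probably includes uncleaved gp160.

1. Run each lysate on three parallel blots, so that you can align the bands seen by different antibodies.

2. Include Env-free particles to reveal nonspecific staining. Also load known gp160, matched to the upper band's anti-gp120 signal, because a heavily loaded standard cannot show whether a smaller amount would be detected.

3. Probe the first blot with anti-gp120 and the second with the cocktail at 1 µg/ml of each antibody. These locate the doublet and free gp41. Strong free gp41 shows only that some Env is cleaved.

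4. Probe the third with 2F5 at 2 µg/ml. This step matters most, because it reveals staining that the cocktail misses. Expect free gp41, a faint upper band and a blank lower band.

5. Compare the upper band with the standard. Similar, specific 2F5 staining supports precursor. If the cocktail detects the matched standard, however, its failure to stain the upper band counts against precursor.

6. Quantify the two anti-gp120 bands separately. The upper one could be mostly a gp120 glycoform with a little co-migrating gp160, so the lower band's share cannot be taken as the cleaved fraction.

Send the collaborator both measurements, describing the upper band as probably containing gp160 unless the controls argue otherwise. If you calculate volumes from the sum, call it total anti-gp120-reactive Env, and tell them that this is the quantity being matched.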